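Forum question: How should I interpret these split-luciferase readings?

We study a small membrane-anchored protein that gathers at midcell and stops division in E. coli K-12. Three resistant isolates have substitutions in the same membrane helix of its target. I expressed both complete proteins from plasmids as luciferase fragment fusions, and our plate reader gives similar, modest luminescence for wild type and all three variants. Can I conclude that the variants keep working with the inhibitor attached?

Best answer: Not yet. First see whether the inhibitor still reaches midcell in your mutants. A helix substitution can abolish recruitment while a full-length interaction reporter looks unchanged. Overexpression or extra contacts might sustain the signal, and a luminometer removes neither possibility. The evidence is thin and comes from two-hybrid assays, so check your own pair as follows.

1. Put each substitution at the native locus, leaving no wild-type target to recruit the inhibitor. Image fluorescent inhibitor with an independent division marker, and divide the number of rings containing inhibitor by the total number of marked rings. Diffuse inhibitor with intact rings means failed recruitment, provided a blot shows intact fusion at similar levels. If it degrades rapidly, delete the responsible protease in every strain.

2. Find the segment sufficient for localization, using truncations and swaps with a protein of similar topology. Score growth inhibition separately, because a faintly localizing helix that inhibits nothing can be the right probe. This route requires a stable segment that localizes alone.

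3. Repeat your luciferase assay with that segment against all four targets, with the complete inhibitor on the same plate. The segment may expose a hidden defect.

4. Co-immunoprecipitate segment and target from your native-locus strains, normalizing recovery to wild type across biological replicates.

5. Verify that depleting the target delocalizes the inhibitor, whereas depleting another complex member does not. Inhibitor substitutions at the proposed interface should remove both localization and inhibition. A predicted structure is only supporting evidence.

6. Measure cell length without inhibitor, since hyperactive division mutants are typically short.

Lost localization, weaker segment binding and normal length support impaired recruitment. If the inhibitor still arrives or the cells are short, tolerance or activation deserves your attention.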